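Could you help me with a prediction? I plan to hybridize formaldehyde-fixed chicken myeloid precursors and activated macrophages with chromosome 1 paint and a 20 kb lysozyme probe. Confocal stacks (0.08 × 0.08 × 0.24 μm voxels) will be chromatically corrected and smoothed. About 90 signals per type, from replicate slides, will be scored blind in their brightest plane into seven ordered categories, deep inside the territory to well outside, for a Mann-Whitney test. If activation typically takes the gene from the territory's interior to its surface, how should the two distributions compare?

I'll number the categories from one, deep inside, to seven, well outside. A gene moving from the interior to the surface should then go from low scores towards the middle of the scale.

My first question is whether seven categories could manufacture a difference. Neighbouring categories may be separated by little more than the optical resolution, roughly 0.25 μm laterally, so some signals will land in the wrong one. But Mann-Whitney uses only their order, and with a correction for ties, finer bins do not create a shift between identical distributions. Chromosome 1 should occupy a territory roughly a couple of micrometres across, making an interior-to-surface move perhaps half a micrometre or more. That should survive both occasional misclassification and merging the scale into inside, border and outside.

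I also wonder about scoring in one plane. A gene on the top or bottom of a territory can look internal because axial resolution is poorer, and that could happen more often in flattened macrophages. This would weaken the expected shift, but erasing it would require most relocated genes to sit on those faces and well away from any lateral edge. Territories are irregular, and an optical section through the signal will often show a nearby border, so I expect only some dilution. With 90 signals per type, I roughly estimate good power if a macrophage signal outranks a precursor signal about 62% of the time, counting ties as half. A typical move to the surface should exceed that.

I therefore expect overlapping distributions with a clear outward shift in macrophages. Precursors should favour the interior categories, while macrophages should peak at or near the border, with some signals still inside and a minority beyond it. The Mann-Whitney test will probably be significant, without any need for many signals to lie well outside.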